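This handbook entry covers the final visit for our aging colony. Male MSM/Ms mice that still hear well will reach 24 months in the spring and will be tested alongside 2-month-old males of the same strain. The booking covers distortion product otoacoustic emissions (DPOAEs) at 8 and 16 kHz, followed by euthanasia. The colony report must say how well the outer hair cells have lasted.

Both booked frequencies are ones at which old MSM/Ms males can give almost youthful emissions with about half to three quarters of the local outer hair cells missing. The cause is unknown.

1. Fix the recorded cochleae from both ages, because emissions sum activity over a region and cannot establish local survival.
2. Label with anti-myosin VI (5 μg/mL) and phalloidin (4 units/mL) to show cell bodies and hair bundles.
3. Image at 0.4, 1.0, 2.0 and 4.3 mm from the apex (nominally 4, 8, 16 and 32 kHz), since a healthy base can accompany a depleted apex.
4. Count inner and outer hair cells separately over 100 μm, so that one type cannot mask loss of the other.
5. Calculate 100 × count / the same-place mean in the young males. Use this strain only, because starting numbers vary between strains.
6. Compare survival with amplitude change at 8 and 16 kHz, and accept low counts even when emissions are normal.

Base the report on counts. If tissue is unavailable, give the amplitudes and state that substantial cell loss cannot be excluded.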